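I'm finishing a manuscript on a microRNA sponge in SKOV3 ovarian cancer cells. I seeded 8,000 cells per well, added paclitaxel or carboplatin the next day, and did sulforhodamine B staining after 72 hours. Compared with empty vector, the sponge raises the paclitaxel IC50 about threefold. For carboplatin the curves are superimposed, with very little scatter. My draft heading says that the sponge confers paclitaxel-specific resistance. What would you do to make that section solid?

Most people would first add replicates to the same assay, but that only makes the 72-hour answer more precise. Your heading depends on whether carboplatin had long enough to act. It forms DNA adducts slowly, and arrested cells that will later die probably stain alongside real survivors. Resistance as large as tenfold can go unseen. The paclitaxel shift shows only that three days sufficed for paclitaxel. Evidence for this masking is limited, so test it in your cells as follows.

1. Expose sponge and vector cells to carboplatin for 72 and 120 hours in parallel, in at least three independent experiments. This comparison matters most.

2. Reduce seeding to about 2,500 to 5,000 cells per well in 96-well plates, going lower if untreated wells stop growing before the end. Fix an additional plate when you dose.

3. Add concentrations at the bottom of the series, because longer treatment tends to lower the IC50.

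4. Normalize each line to its own untreated wells at each time. Calculate IC50(sponge)/IC50(vector) per experiment, find the mean and confidence interval of the log ratios, and back-transform them.

5. Check any late separation for a growth-rate effect using GR = 2^[log(T/T0)/log(U/T0)] − 1. Here T is the treated signal, U is the untreated signal, and T0 is the signal at dosing. If the GR curves coincide, unequal growth may explain the gap.

6. If the ratio changes with duration, confirm it with PARP and caspase-3 cleavage at 120 hours, or with colony formation after drug removal. Wells washed at 72 hours and read at 120 will help distinguish longer exposure from later measurement.

Give the exposure time beside every ratio. If the curves remain together, report no detectable carboplatin effect at either duration. Until you know, remove "specific" from the heading and say that carboplatin was examined only at 72 hours.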